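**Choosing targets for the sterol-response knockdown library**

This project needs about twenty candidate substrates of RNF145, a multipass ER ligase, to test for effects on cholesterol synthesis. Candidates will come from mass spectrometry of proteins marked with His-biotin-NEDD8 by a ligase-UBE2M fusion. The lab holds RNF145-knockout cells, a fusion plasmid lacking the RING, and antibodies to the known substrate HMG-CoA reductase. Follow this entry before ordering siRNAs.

1. **Add two short RING-free fusions.** Use the smallest plausible cytosolic binding region and a longer version including its neighboring region. A fusion retaining the membrane helices can be expressed yet barely label, which would fill the library with background proteins.
2. **Express all three with tagged NEDD8 in knockout cells.** Include unfused RNF145 to establish the baseline.
3. **Choose by transfer.** Confirm expression, then require both increased total conjugates and reductase modification. This is the decisive step. Keep soluble fragments in contention, because they can label membrane-anchored substrates.
4. **Screen two active constructs if available.** Boundaries affect yield. Purify on nickel and then streptavidin, with unfused UBE2M and binding-defective controls to expose incidental labeling.
5. **Validate with intact RNF145 before ordering.** Labeling only nominates candidates, so check endogenous co-immunoprecipitation, purified-protein binding and ligase-dependent ubiquitination under denaturing conditions.

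Support for short fragments comes from AMFR, so step 3 must settle the matter for RNF145. They may miss targets recognized within the membrane, possibly including the reductase. If nothing passes, try another known substrate or redesign.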